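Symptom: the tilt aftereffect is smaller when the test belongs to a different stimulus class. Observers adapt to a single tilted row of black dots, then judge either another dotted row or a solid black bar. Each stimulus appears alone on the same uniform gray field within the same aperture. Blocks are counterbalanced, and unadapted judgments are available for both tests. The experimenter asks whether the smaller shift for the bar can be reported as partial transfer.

Most people would subtract the baselines and compare the two aftereffects, and that is the right course here.

That comparison becomes misleading when the background changes along with the stimulus class. An illusory contour induced by a field of lines, followed by a bar on gray, is the typical case. Removing the surrounding texture can itself weaken the aftereffect, so the bar must be tested among similar lines without offsets. In this experiment, however, the dots are the foreground figure, and everything appears on the same gray. The backgrounds already match, and adding texture to the test would introduce a mismatch.

Fit a psychometric curve for each observer and condition, and find the angle that yields half clockwise responses. Subtract the unadapted angle from the adapted angle for each test type. Estimate the within-observer difference between those shifts, with a confidence interval, and inspect the slopes for unequal difficulty. If the bar's shift is reliably above zero and reliably below the dotted row's, report partial transfer. No additional background conditions are needed.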